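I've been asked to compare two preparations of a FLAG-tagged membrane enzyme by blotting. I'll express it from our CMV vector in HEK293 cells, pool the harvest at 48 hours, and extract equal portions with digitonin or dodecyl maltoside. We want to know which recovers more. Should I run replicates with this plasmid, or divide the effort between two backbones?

Two yields compared under one inherited condition make me pause, since that condition might favour one candidate. Plant cell-wall enzymes get misranked this way when a common buffer suits only some of their pH preferences. Vectors can similarly limit one coding sequence more than its relative, so with two proteins I'd want another backbone with a different 5′ untranslated region.

But that requires different coding sequences, and I have only one. Expression is over before I split the pool, so the vector cannot give either portion more enzyme. I'll keep this plasmid, repeat the extraction on three independent harvests, and compare each soluble fraction with its input.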